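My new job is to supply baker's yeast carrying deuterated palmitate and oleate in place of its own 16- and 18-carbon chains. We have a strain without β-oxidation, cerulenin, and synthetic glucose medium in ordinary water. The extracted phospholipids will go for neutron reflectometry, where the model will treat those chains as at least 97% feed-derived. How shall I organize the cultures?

I'm displacing something whose production line is still there, held back by a drug. Counting doublings tells me how fast the inherited share shrinks, but any fresh output would be missing from that count. So the 0.25% I get for two 1:20 passages is the most optimistic outcome.

Cerulenin-treated Bacillus subtilis in heavy water needs five to eight such passages to lose its native chains and adapt, possibly because the block is initially incomplete. That range won't necessarily transfer to yeast, but it is reason enough to check. Any homemade chains would carry ordinary hydrogen and lower the scattering length density, and the fit could misread that as a structural difference.

First I'll find a cerulenin dose that halts growth and that my two acids can rescue, since without rescue the method is no use. Each passage will get fresh drug and an unfed twin culture to expose any failure of inhibition. I'll run GC/MS every time, separating cell-made from supplied chains by mass. I'll provisionally order label for eight passages, and harvest when the unlabeled share measures below 3%.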